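Neither heat nor cold treats all the parts of a sample equally. Today's first example was the proton pump in crude yeast membranes. It loses activity in frozen storage, while other enzymes go on producing a signal that can be mistaken for it.

The second was digested lactoferrin, a milk protein screened for antibacterial effects. Stopping the digestion with heat can make a strong candidate look feeble, possibly by unfolding some components, even though its best-known peptide is heat-tolerant. Both assays end up reporting on the survivors.

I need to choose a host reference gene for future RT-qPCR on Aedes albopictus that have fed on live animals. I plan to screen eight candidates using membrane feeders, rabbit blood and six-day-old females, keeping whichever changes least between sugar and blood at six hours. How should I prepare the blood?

I'd be selecting for a lack of response, and a stimulus weakened by heat can produce one artificially, because its sensitive ingredients are gone. Customary inactivation would make my plasma the equivalent of that digest. A gene could look steady in the screen, then move after real bites and distort every normalisation.

Inactivation is a treatment in itself. At six hours it alters hundreds of genes in this species and cancels the Wolbachia transcript rise, though that holds for human plasma in one population, and I'm extrapolating to rabbit. I'll split each rabbit's plasma, heat half at 56°C for 30 minutes, and mix both halves 1:1 with the same washed cells. With sugar, that makes three parallel groups. My reference must hold steady between sugar and the unheated meal.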